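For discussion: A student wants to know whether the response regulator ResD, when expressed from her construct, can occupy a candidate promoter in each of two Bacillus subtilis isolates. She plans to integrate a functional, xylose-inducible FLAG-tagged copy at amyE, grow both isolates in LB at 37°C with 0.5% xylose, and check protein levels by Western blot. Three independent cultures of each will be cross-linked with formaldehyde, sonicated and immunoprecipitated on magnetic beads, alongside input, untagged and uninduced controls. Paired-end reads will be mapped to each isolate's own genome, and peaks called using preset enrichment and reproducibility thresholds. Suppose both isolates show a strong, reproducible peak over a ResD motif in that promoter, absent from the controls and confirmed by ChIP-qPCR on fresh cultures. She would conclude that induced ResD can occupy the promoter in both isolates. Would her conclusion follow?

What does chromatin immunoprecipitation need from this protein and these cells? We need a factor that cross-links to DNA, an accessible tag, cells that release sheared chromatin, and sequence we can map. ResD binds DNA directly, the tagged version is functional, and B. subtilis is well suited to formaldehyde fixation. Isolates can differ from laboratory strains in lysis, xylose response and genome sequence, but she checks expression and maps to each isolate's own genome. Poor induction or extraction would mainly threaten a negative result, and we have strong peaks in both.

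Could the peak arise without ResD binding there? Heavily transcribed regions can appear in unrelated pull-downs, and growing bacteria have more DNA near the replication origin. Input accounts for copy number, while the untagged and uninduced samples address antibody and bead background. Those controls cannot exclude every incidental contact by an abundant tagged protein, but a strong, reproducible peak over a ResD motif in two backgrounds is much better explained by recognition. Confirmation by qPCR on fresh cultures also makes a library or mapping artefact unlikely.

We should also consider phosphorylation and dosage. ResD is activated by ResE, especially when oxygen is limited, so growth in LB may leave much of it unphosphorylated, and overexpression could fill sites that native levels would leave empty. Native ResD might also bind alongside the tagged copy. These points would matter if she claimed normal physiological occupancy, independent binding or transcriptional regulation. She claims only that the induced protein can occupy the promoter, which is the condition she tested. Likewise, unequal recovery between isolates would complicate comparing peak heights, but she makes no such comparison.

Her conclusion follows as worded, and she should go ahead as planned. I am confident that the risk of a false occupancy call is low, because the controls address the plausible artefacts and the claim stays within what we can learn from induced ResD under these growth conditions.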